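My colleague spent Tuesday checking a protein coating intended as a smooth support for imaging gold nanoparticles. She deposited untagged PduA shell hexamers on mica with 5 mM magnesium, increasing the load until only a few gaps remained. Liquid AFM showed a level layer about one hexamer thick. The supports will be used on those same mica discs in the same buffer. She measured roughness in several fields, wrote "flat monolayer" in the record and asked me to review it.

A hasty verdict would wrongly dismiss her flat layer as a preparation artifact. That objection belongs to experiments asking what shape a sheet adopts when free to bend. There, direct adsorption with magnesium and extra protein can conceal curvature, and a retained histidine tag at mildly acidic pH provides a more forgiving attachment.

Her supports, however, will be used on this mica in this buffer. The adhered layer is itself the object of interest, so the measurement conditions hide nothing she needs to know. If adhesion helps keep it flat, it will do the same during use. Adding a tether could introduce unwanted relief.

Her routine approach is right. She should finish by leveling the images with a simple plane fit, recording step heights at the gaps and reporting root-mean-square roughness over equal areas. That roughness should be small compared with the particle heights she expects. Rescanning one field will show whether the coating stays intact over a session. I would approve the description as written, with the substrate and buffer recorded beside it.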